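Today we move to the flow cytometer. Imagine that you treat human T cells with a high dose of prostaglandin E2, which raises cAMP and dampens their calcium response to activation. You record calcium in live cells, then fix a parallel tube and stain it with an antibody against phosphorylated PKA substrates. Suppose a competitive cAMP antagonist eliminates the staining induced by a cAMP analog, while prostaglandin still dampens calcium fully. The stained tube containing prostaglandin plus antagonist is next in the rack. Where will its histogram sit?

Your best starting guess is between the resting and fully stimulated histograms. It is tempting to place it on top of the stimulated one, since the cells behaved normally. But although a cytometer looks at one cell at a time, it adds together all the stained substrates in that cell, just as a blot does. Calcium control might depend on one small, oversupplied pool of kinase. Much of the remaining phosphorylation can disappear before that function suffers.

How would you establish this? First, titrate prostaglandin against cAMP, staining and calcium suppression, because each readout needs its own estimate of reserve.

Second, and most important, pick analog and prostaglandin doses that stain about equally. Subtract the matching unstimulated median fluorescence from each stimulated value. Divide the increase with antagonist by the increase without it, and subtract that ratio from one. This is your fractional inhibition, and for prostaglandin you expect it to be partial.

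Third, attack the ATP site with H89, since the two stimuli may swap places. H89 is not very selective, so back it up with PKI and an inactive control, verifying delivery on a blot.

Fourth, compare entire calcium suppression curves. Record the maximum, subtract the inhibited pIC50 from the control value, and raise ten to that power for the fold shift. A saturating dose easily conceals a threefold shift.

Finally, inhibit adenylyl cyclase at submaximal prostaglandin doses. With well-mixed cAMP proportional to dose, leaving a fifth of synthesis should require five times the agonist. An unmoved curve suggests local saturation, provided cAMP and staining really fell. Also ask whether a receptor producing less cAMP is easier to inhibit, as a check on resistant cyclase.

Remember that this only infers local cAMP, and that the pattern rests on modest evidence from vascular muscle. If your titrations show little functional reserve, calcium suppression and staining may fall together.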